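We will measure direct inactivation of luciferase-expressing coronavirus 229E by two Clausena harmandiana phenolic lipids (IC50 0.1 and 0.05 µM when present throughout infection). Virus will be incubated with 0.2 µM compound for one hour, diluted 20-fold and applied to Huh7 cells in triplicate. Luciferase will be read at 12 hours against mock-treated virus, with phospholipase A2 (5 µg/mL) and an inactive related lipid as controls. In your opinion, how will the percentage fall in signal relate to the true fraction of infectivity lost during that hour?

Luciferase at 12 hours mainly reports the first round of infection, so at a non-saturating inoculum it is roughly proportional to the infectious virus added. Mock-treated virus accounts for spontaneous decay during the hour, while phospholipase A2 and the inactive lipid show that the assay detects envelope damage and is not responding to just any lipid.

The main question is whether compound carried onto the cells adds inhibition. Dilution leaves 0.01 µM, one tenth and one fifth of the respective IC50 values. Assuming a Hill slope of one, this would suppress the remaining signal by roughly 9% and 17%. The effect would be smaller with steeper curves, or if those IC50 values largely reflect action on virions before entry. On these estimates, a true 90% loss would read as 91–92%, and a true 50% loss as 55–58%.

The percentage fall should therefore track the true loss of infectivity closely, with at most a modest overestimate. A fall below about 20% would be inconclusive, but a substantial one can be read as direct inactivation.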